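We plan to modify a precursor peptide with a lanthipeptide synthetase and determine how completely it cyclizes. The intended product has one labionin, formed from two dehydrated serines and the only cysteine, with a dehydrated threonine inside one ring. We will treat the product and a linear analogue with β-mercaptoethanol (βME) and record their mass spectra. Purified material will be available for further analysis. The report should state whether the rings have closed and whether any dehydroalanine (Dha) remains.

Cyclization will be judged from free cysteine and ring type, because the βME result cannot settle it. In at least one scaffold, dehydrobutyrine (Dhb) directly after the central labionin residue adds βME under mild conditions, while the same Dhb in a linear analogue stays unreacted. Roughly a third reacts in one hour and most in five, so a correct product can look like a failure. Whether other scaffolds or positions behave this way is open, so we will check ours.

1. Treat a separate aliquot with iodoacetamide. A gain of 57.02 Da indicates free cysteine. Also look for suppressed MS/MS fragmentation within the proposed rings.

2. Hydrolyze another aliquot, derivatize it and analyze it by LC-MS. This distinguishes labionin from lanthionine plus Dha, which has the same intact mass and also lacks free cysteine.

3. Incubate 10 µM peptide with 10 mM βME in 20 mM Tris-HCl, pH 8.0, at 37 °C. Measure the +78.01 Da adduct at one and five hours. Do not report the reacted fraction as the uncyclized fraction.

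4. Make the linear analogue by replacing the ring-forming serines and cysteine with alanine. Confirm that its threonine is dehydrated, and treat it alongside. It lacks Dha, so an adduct on only the cyclized peptide fits either reactive Dhb or leftover Dha until the structure is settled.

5. Keep the threonine in every construct. In the scaffold where the effect is known, alanine or serine there gives lanthionine instead of labionin, which spoils such a mutant as a control.

6. If no adduct appears, allow for unreactive or crosslinked Dhb. Use NMR to detect free Dhb, and hydrolysis with LC-MS to detect a crosslink.

If free cysteine is absent and the ring analysis shows labionin rather than lanthionine, we will report the intended cyclization, even if most of the peptide adds βME.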